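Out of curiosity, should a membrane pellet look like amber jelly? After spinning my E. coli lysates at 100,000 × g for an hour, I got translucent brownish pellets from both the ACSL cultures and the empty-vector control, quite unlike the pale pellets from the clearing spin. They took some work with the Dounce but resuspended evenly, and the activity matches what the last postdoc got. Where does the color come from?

Yes, that's just how an E. coli membrane pellet should look. The color comes mainly from the heme in respiratory cytochromes, with some contribution from flavoproteins and iron-sulfur proteins. These belong to the host, which is why your empty-vector pellet looks the same.

The pellet is translucent because it consists of tiny, hydrated vesicles that scatter little light. The clearing spin collects unbroken cells, large debris and any inclusion bodies, which scatter strongly and look pale. The shade can vary with aeration and growth phase, so it isn't a guide to ACSL expression.

With even resuspension and the expected activity, your prep sounds fine. Next time, let the pellet soften in a little buffer on ice for 20 to 30 minutes, and the Douncing will be easier.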